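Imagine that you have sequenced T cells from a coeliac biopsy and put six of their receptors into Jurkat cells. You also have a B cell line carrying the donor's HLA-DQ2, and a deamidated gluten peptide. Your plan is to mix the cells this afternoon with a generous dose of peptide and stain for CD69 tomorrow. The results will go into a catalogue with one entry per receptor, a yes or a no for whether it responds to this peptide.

The usual approach is overnight coculture, and its flaw appears when you use it to compare sensitivities. CD69 piles up until it levels off, which gives a weak receptor time to close on a strong one. Something like a tenfold difference can disappear at a given dose. For ranking, you would start at about 4 hours and check that timing with a pilot.

But look at what goes into our catalogue. Each entry is a yes or a no. If a weak receptor catches up during the night, it earns a yes, and that is the correct answer. So we go ahead overnight, as planned.

Begin by checking surface CD3 on every line, because a receptor that never reaches the surface has not been tested. Treat the B cells with peptide, then put 50,000 of them with 100,000 Jurkat cells in each well, in triplicate. Give every line a set of wells with vehicle-treated B cells, so that you know its background. Include receptor-negative Jurkat cells to show that a response needs the introduced receptor. Put each line on plate-bound anti-CD3 as well, to show that it can make CD69. Leave everything for about 20 hours.

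Tomorrow, stain for viability, CD69, CD3 and CD20. Gate on living cells that lack CD20, since you do not want B cells counted among your responders. Look at both the fraction expressing CD69 and how brightly they stain.

Enter a yes when peptide consistently lifts a line above its own vehicle wells while the receptor-negative cells stay at baseline. Enter a no, under these conditions, when peptide does nothing but anti-CD3 works. If neither works, sort out the line and repeat. And when two receptors give equally bright signals, simply record that both respond, because that is what you have established.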